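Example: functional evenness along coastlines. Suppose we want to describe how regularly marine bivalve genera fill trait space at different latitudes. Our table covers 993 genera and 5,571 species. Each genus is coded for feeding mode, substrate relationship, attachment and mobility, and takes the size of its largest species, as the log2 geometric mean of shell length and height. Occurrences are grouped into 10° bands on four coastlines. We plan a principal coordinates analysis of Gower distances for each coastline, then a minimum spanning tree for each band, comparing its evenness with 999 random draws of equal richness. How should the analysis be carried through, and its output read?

We begin with the distances. With equal Gower weights, each trait contributes a fifth, so one categorical mismatch adds 0.2. Might using the largest species misplace genera enough to matter? Bivalves run from millimetres to tens of centimetres, roughly eight or more log2 units. With only five or six species per genus on average, and congeners usually similar in size, the maximum will typically lie within about one doubling of a typical value. That moves a genus by roughly 0.025 or less, an eighth of one mismatch, and any shift common to all genera cancels. Some short branches will change, but the main structure of the tree will not. The same sizes also enter every band and every random draw, so maximum size serves well here.

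Next we run the ordination for each coastline, correct negative eigenvalues if necessary, and retain enough axes to reproduce the distances well. These coordinates stay fixed for all its bands. For a band with S genera, we build the minimum spanning tree and express each of its S − 1 branches as a fraction of the total length. Writing t = 1/(S − 1), we cap each fraction at t, add them, subtract t and divide by 1 − t. The result is functional evenness, which equals 1 when all branches are equally long.

We repeat this for 999 sets of S genera, each drawn without replacement from that coastline's pool. Subtracting the null mean from the observed value and dividing by the null standard deviation gives a standardized effect size, which we plot against latitude.

A band above the central 95% of its draws fills trait space more regularly than expected for its richness, one below is more clumped, and one within is indistinguishable from a random sample. A trend in effect size repeated across coastlines indicates a latitudinal gradient in evenness beyond that produced by genus number.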